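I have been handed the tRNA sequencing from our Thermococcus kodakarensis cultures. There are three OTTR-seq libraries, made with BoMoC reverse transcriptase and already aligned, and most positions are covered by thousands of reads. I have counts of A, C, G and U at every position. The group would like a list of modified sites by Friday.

My main decision is how much misincorporation counts as a signal. A flat 5% sounds cautious, but apparently unmodified G and C often exceed it, and these tRNAs are mostly G and C. Statistics won't rescue me. Background varies between sites, so at this depth the noisier ones will beat even their own base's background. The same errors will recur in all three libraries.

So I will require **more than 10% at G or C and more than 5% at A or U**, together with adjusted p < 0.05.

After setting precursor reads aside, I'll divide non-reference counts k by coverage n. Each base's background t will be the 75th percentile of its rates. I'll compute p = BetaCDF(t; k + 1, n − k + 1) and apply Benjamini–Hochberg. Significant sites that miss their cutoff go on a moderate-confidence sheet, since some will be real.

These cutoffs have no independently measured error rate. Before Friday, I should plot rates by base, see where the background ends, and confirm that m¹G37 survives.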